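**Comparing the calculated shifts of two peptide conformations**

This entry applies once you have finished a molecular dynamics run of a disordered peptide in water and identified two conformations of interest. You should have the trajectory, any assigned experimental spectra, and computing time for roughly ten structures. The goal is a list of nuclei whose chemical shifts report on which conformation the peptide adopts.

The choice that matters most is to leave explicit water out of the shift calculation.

1. **Select five frames per state.** Take a representative and its four nearest matches, within about 2 Å RMSD, so each set describes one conformation.
2. **Relax with PM7 in a frozen first water shell.** The shell preserves the shape while local strain eases.
3. **Remove every water.** A spectrometer averages over water arrangements, but five snapshots cannot. Keeping them adds enough scatter to lose most distinctions. Removing them leaves amide proton shifts too low, an error that largely subtracts out between states.
4. **Run UCBShift-X, SPARTA+ and PPM.** These are cheap and usually resolve states no worse than DFT, for the nuclei they cover.
5. **Calculate GIAO shieldings in COSMO (ε = 78.4).** Vacuum jobs may fail to converge. Use ωB97X-D3/cc-pVDZ, since changing functional or basis does little for separation. For large peptides, compute each residue in a capped fragment including all residues within 4 Å.
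6. **Reference the results.** Applying δ = σ(reference) − σ + δ(reference) puts them on the experimental scale. Measured shifts average the whole ensemble, so use them only to spot offsets.
7. **Score all nuclei.** Neither element nor atom type tells you which will respond. Use S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], with s the within-state standard deviation. Require S > 3.29, which gives under 10% overlap for Gaussians of equal width.
8. **Review the list.** Most nuclei will fail. Prefer those passing by several methods, and question amides that switch between water and internal hydrogen bonds, whose errors may not cancel.

Support for this protocol is narrow, other groups report mixed outcomes, and sharper separation need not mean truer shifts. For each new peptide, rerun a few fragments with their waters and compare the numerator and denominator of S.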